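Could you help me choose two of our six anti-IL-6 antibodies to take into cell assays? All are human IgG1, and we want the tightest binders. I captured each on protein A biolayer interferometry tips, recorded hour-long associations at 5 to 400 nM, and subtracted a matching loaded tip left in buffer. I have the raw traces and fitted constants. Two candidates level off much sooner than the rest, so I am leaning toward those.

Hold the shortlist until you know why those two flatten early. Antigen binding speeds the release of some antibodies from protein A. Your buffer tips never meet antigen, so subtraction misses that loss. It produces low, premature plateaus and probably inflated observed rates, which could reorder your candidates.

1. Test all six, because sharing a constant region does not guarantee the same behavior. For each, load tips equally and dip them into 400 nM IL-6, an unrelated protein and buffer. Include an unrelated antibody in IL-6.
2. Keep recording well past the flat stretch, for up to two hours.
3. Read the unsubtracted traces. A decline steeper than the reference's, seen only with the matching pair, indicates induced release. Crossing below the reference is strong evidence, but remaining above it does not clear a candidate.
4. Remeasure affected antibodies after covalent coupling to amine-reactive tips. Keep the others' hour-long capture results only if covalent curves and constants agree.

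Then rank the verified KD values and advance the two lowest.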